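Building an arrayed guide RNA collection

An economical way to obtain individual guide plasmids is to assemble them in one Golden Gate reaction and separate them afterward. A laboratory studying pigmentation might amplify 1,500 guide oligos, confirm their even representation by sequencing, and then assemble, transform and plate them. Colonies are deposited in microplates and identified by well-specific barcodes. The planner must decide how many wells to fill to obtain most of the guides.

Even representation before assembly establishes only a best case. Cloning can change abundances more than PCR does, and additional wells do little for guides that have become rare. Without later measurements, allow for missing about half. This allowance has a narrow evidential basis, and some libraries remain uniform, so each should be checked as follows.

1. Produce many more independent transformants than wells, limiting liquid outgrowth, which only adds siblings.
2. Reserve some plates for arraying. Harvest others carrying a large excess of colonies over the planned wells, and sequence their plasmids with minimal amplification. This essential step supplies each guide's frequency, p.
3. Sequence pilot clones individually to estimate the proportion that are pure and readable, u, and the proportion of those without errors, q.
4. Plot the all-guide average of 1 − (1 − u·p·q)^N against well count N, entering zero for absent guides, and choose N from the plot.

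Fill wells in batches, revising the forecast if discoveries lag. Once a new guide costs more to find than to remake, order the remainder separately.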